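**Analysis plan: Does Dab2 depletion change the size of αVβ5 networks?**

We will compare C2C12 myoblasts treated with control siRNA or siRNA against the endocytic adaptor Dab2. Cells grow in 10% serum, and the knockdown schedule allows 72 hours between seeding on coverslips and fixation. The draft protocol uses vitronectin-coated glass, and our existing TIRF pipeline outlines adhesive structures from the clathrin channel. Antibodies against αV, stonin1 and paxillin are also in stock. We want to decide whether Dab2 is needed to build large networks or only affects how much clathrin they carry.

A hasty analysis could report that Dab2 is dispensable simply because neither group had formed large networks. These take about ten days on vitronectin. It could also mistake loss of clathrin for loss of adhesion, although most network area normally has no clathrin. We will therefore change both the coating and the outlines.

1. We will use fibrillar collagen I, which gives networks in one to three days. Because that advantage rests on representative images, we will first score the fraction of control cells with networks on both coatings at 24, 48 and 72 hours.
2. Working on ice, we will mix eight volumes of rat-tail collagen I (3–4 mg/mL) with one volume of 10× DMEM. One volume of 10× reconstitution buffer will bring the mixture to about 26 mM sodium bicarbonate and 20 mM HEPES, and we will confirm a pH near 7.4.
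3. We will centrifuge at 9,000 g for 3 minutes at 4 °C and spread a very thin film on chilled coverslips, since TIRF penetrates only about 100–200 nm.
4. After 5 minutes on ice, the film will polymerize for 30 minutes at 37 °C in 5% CO₂. We will keep it wet, seed in 10% serum and fix at 72 hours.
5. We will stain αV, stonin1, paxillin and clathrin. Without viewing clathrin, we will segment interconnected regions that contain αV and stonin1 and lack paxillin.
6. For each cell, we will report network area and, separately, coverage, defined as clathrin-positive area inside the network divided by total network area. Control coverage may be roughly one fifth, but evidence for that figure is limited, so our own controls will set the baseline.
7. Matrigel should suppress networks while leaving coated pits, and β5 depletion should make stonin1 diffuse. We will include both controls.

Across independent cultures, reduced network area will support a role in building or maintaining networks. Reduced coverage with unchanged area will point to an effect on their clathrin.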